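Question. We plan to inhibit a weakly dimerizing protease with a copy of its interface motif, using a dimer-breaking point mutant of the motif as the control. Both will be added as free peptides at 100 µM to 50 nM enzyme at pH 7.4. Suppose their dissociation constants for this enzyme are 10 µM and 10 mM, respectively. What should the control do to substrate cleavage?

Model answer. The control is weakened but still able to act, which matters whenever something magnifies the remainder. Thus the damage regulator p53, held down by large T protein, probably still activates genes when DNA damage is severe enough.

For an interface motif, tethering can supply that boost. A point-mutant tail fused to caspase-9 can inhibit fully, probably because it is concentrated beside an intact site, and stronger dimerizers may hold it more tightly. Such fusions are better controlled with a scramble.

These peptides, however, are free. The mutant is at one hundredth of its dissociation constant and can occupy only about 1% of available sites, against about 90% for the native peptide. Use the point mutant as planned, and expect nearly uninhibited cleavage.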